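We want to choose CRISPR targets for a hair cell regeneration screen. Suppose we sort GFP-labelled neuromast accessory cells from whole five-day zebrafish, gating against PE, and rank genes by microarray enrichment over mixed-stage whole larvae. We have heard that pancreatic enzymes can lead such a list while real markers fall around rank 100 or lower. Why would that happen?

It does happen in one such reporter line, and the arithmetic offers two candidate explanations.

Let f be the fraction of sorted RNA that comes from pancreas, and r the corresponding fraction in the reference. A pancreas-specific transcript with abundance p in that organ has enrichment

E = fp / rp = f / r.

Perhaps f is raised by autofluorescent or weakly GFP-positive pancreatic cells entering the gate. Perhaps instead younger animals lower r, so that ordinary carry-over scores highly. One ratio cannot separate these.

Now take a gene with abundance t in target cells, which supply a fraction q of whole-animal RNA, and average abundance b elsewhere. Even a pure sort gives

E = t / [qt + (1 − q)b].

With q tiny, modest expression elsewhere masks a real target gene.

To remove the age difference from r, compare elastase 2 by qPCR in the sort, five-day larvae and the mixed pool. Enrichment over the pool alone calls for changing the reference. If it persists, try stricter gating when negative siblings give events, and otherwise try removing viscera. For the screen, consider at least the first 150 genes, and order guides for those that in situ hybridization places in accessory cells.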